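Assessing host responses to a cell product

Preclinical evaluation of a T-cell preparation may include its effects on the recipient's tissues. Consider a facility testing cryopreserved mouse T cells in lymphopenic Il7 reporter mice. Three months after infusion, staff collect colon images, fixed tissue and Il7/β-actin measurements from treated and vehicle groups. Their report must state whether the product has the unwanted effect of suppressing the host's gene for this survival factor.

Reporter images arise as photons from individual cells add together, so brightness reflects both the number of producers and their activity. Normalized qPCR instead divides one transcript by another. When abundant epithelium is lost, both transcripts decline and their ratio changes little.

A working product can consequently look suppressive. Its T cells consume accumulated IL-7, allowing the overgrown epithelium to recede and the signal to fade. Consumption also appears to release Il7 from IL-7 receptor-dependent repression, so Il7/β-actin may climb in the same organ.

To assess suppression, estimate producer number histologically and calculate, using treated-to-vehicle ratios:

Activity per producer ≈ light ratio ÷ producer ratio.

For illustration, 70% of the light from half as many producers implies 1.4 times the activity. Report suppression only if this estimate and qPCR both fall.

The reasoning may fail when producers are rare and selectively lost, or when colitis contributes substantial RNA. Published findings also vary, so each facility should check agreement between the two estimates in its own animals.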